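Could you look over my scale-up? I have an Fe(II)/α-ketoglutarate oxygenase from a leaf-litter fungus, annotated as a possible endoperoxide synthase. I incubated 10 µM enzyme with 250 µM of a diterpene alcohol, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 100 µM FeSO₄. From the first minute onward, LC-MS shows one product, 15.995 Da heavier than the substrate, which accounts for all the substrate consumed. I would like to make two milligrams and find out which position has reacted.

A hasty report would call this enzyme an endoperoxide synthase on the strength of its annotation, and a hasty plan would remove the iron to protect a peroxide that is not there.

Iron supplements matter when the product may contain an O–O bond. Free Fe(II) can cleave that bond and leave an isomer of equal mass, so such assays should begin with only the metal that copurifies with the protein. But forming an endoperoxide adds at least two oxygen atoms, and an isomer would keep them. Your sole product has gained one and accounts for all the lost substrate. That points to ordinary hydroxylation or epoxidation.

Go ahead with the 100 µM FeSO₄. Increase the volume at the same concentrations, allowing for purification losses, and keep the mixture well aerated. Follow conversion by LC-MS, then extract and purify the product. Record proton, carbon, COSY, HSQC and HMBC spectra, and compare them with those of the substrate to locate the oxygen and distinguish an alcohol from an epoxide.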